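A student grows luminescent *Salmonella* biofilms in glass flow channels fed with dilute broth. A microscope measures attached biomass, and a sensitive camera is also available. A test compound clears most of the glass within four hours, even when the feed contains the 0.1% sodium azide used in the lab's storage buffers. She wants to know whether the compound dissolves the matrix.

**1. What would be wrong with reporting direct matrix attack now?**

That conclusion assumes the cells were inactive. Established biofilms can remain responsive at preservative doses, and silencing them can take around 6% (w/v) azide for 2 hours.

**2. How should she find a sufficient dose?**

Support for that figure is limited, and glass under flow needs its own calibration. She should feed separate channels 0.5–10% azide, leave one azide-free, and image luminescence every 15 minutes. She needs the lowest dose and shortest pretreatment that keep the signal at background throughout the assay. These amounts can be lethal, so she must weigh in a hood and collect effluent away from acids.

**3. Which comparison answers her question?**

After pretreatment, she should run compound and vehicle, each with azide maintained or flushed out. Azide alone must preserve the film. Clearing that resumes only after flushing supports a need for metabolism, whereas clearing during verified darkness suggests independence. No clearing in either condition is inconclusive. An equimolar sodium chloride channel checks for salt effects.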